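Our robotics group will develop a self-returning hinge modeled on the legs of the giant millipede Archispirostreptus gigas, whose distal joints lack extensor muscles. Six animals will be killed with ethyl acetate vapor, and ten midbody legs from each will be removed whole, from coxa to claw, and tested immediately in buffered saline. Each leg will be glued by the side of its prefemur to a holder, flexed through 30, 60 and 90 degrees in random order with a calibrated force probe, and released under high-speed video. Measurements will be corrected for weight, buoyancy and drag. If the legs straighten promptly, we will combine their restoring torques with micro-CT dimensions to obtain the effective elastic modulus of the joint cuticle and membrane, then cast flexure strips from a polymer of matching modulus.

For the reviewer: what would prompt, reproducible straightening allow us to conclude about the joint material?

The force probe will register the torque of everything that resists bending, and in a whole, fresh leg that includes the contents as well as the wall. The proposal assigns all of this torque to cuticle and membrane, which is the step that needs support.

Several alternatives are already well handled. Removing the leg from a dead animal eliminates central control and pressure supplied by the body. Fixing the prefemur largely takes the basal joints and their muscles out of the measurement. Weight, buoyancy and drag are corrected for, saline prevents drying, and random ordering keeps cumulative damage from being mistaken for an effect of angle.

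Among the contents, the flexors should slacken during bending, but where does the hemolymph go? Folding a joint displaces fluid, and these legs keep their coxae, whose openings may be too tight to let it escape quickly. Nothing in the plan shows that they drain. The probe could therefore be building the very pressure that straightens the leg. All sixty legs share that anatomy, so agreement among them would not expose the error.

I would conclude from prompt straightening only that the leg can return without the body. It would not demonstrate elastic recoil of the joint material, and the calculated modulus could be far too high.

I recommend filming the same legs after equal bends before and after cutting off the coxa, and then testing single joints with both neighboring segments cut open well away from the membrane. If open joints still spring back, their torque is the right starting point for the flexure. If they barely move, retained fluid was probably doing the work, and the group should not cast strips from these measurements.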